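A platelet that spreads normally on glass looks as though it must be pulling normally. However, mild inhibition of its motor protein, myosin, sharply cuts force while barely altering shape, probably because building that shape takes little motor activity. Any outcome so cheaply achieved is a poor gauge of what remains.

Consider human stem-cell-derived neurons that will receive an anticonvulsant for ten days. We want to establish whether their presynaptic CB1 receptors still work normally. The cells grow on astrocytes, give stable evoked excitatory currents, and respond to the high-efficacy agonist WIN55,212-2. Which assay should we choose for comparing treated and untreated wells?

A strong agonist may ask little of its receptors, letting output survive a large loss. Inhibition by WIN would then resemble platelet shape, and we would overlook damage.

In hippocampal cultures, WIN can retain both its EC50 and its maximum when CB1 is too impaired to support much endocannabinoid signalling. Receptor reserve is the probable, though incomplete, explanation. Reports conflict, and human neurons need their own check. Compare treated and untreated wells with the natural agonist 2-AG, starting at 0.1–10 µM, and the partial agonist THC, at 0.01–1 µM. Stimulate at 0.1 Hz and keep WIN as a comparator. Weaker responses to 2-AG and THC indicate impairment, whatever WIN shows.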